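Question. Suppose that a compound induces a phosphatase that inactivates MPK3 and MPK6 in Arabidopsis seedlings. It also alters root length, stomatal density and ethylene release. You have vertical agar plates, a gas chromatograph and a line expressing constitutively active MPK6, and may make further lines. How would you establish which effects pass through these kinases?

Model answer. Two sister enzymes are switched off, but the available line restores just one. Such a rescue speaks only for the enzyme supplied, because sisters need not share every task. Any trait requiring MPK3 could stay altered, and would wrongly be credited to some other target of the compound. These kinases often overlap, so specialization is only a suspicion, but a partial rescue should put it high on the list.

I would silence MPK3 and MPK6 individually, verify that the partner is untouched, and measure all three traits together. If neither matters alone, I would silence both inducibly. I would also deplete the phosphatase during treatment, which should weaken every effect downstream of it. For an unrescued trait that follows MPK3 and needs the phosphatase, I would propose MPK3 as the likely route, then test active MPK3 in treated seedlings.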